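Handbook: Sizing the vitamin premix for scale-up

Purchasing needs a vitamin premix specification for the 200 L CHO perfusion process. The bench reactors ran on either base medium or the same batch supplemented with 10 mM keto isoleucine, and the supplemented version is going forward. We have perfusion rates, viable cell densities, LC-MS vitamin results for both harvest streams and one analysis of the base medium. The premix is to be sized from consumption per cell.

The only inlet sample was taken before the keto isoleucine went in. At this dose, the additive may remove over half the riboflavin without any cells, so the premix would be sized on chemical loss counted as demand. Thiamine forms adducts but stays essentially unchanged.

1. Remake both media and quantify riboflavin with a labeled internal standard, which excludes ion suppression. The expected loss is too uncertain to use as a correction factor.
2. Assay cell-free portions under bench and plant holding conditions, because the two scales may deliver different amounts.
3. Recalculate uptake as q = D × (Cin − Cout)/Xv, using each reactor's own perfusion rate, inlet, outlet and viable cell density. Subtract chemical loss inside the vessel, since cells did not cause it.
4. Run a supplemented culture with riboflavin restored, because uptake during a shortage may understate demand.
5. Specify cellular demand and the allowance for chemical loss separately, since they scale differently. Assay the finished medium to confirm that the extra riboflavin survives until use.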